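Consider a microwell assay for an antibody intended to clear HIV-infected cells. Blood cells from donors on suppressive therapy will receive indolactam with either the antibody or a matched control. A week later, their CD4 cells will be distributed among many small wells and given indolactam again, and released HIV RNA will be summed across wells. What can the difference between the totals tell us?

Let V be the total after vehicle pretreatment. Indolactam pretreatment multiplies it by s, which is below one in some donors. With an inert control and a fractional antibody effect k, the totals are sV and sV(1 − k). Their ratio gives 1 − k, but their gap, sVk, shrinks with s and can disappear into noise.

So add vehicle and indolactam-only arms for each donor to obtain s, and multiply the measured control total by the expected k. If that gap would be undetectable, declare a null inconclusive. Otherwise, report k as this regimen's added reduction in inducible RNA.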